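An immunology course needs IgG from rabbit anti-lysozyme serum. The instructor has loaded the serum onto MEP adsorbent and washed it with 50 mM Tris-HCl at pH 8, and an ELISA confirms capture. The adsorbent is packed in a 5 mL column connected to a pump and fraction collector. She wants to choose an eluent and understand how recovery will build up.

The usual first choice is 50 mM acetate at pH 4, and it suits this job. Weak acetate can fail in concentrated batch suspensions, where one portion of liquid must acidify the particles and compete for antibody. There, 0.5 M may help more than lower pH, at some cost in purity, although evidence is mixed.

Her column continually receives fresh buffer. If each volume removes a fraction f, roughly (1 − f)^n remains after n volumes, which approaches zero. She should elute normally and confirm recovery by ELISA.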